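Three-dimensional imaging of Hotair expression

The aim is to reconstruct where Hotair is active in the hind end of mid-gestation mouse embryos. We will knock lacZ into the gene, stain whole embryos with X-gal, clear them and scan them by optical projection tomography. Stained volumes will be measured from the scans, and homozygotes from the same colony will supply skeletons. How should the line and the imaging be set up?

The choice of allele matters more than any scanner setting. Removing nearly the whole gene seems the cleanest design, but the 2.3 kb Hotair replacement from exon 1 fails as a reporter, even though it keeps the upstream sequence and gives the tail vertebra phenotype. Tomography reads the same stain as a dissecting microscope does, so it inherits that failure.

1. Obtain or build the 0.43 kb replacement starting in exon 2, with exon 1 and intron 1 retained. It reports faithfully in embryos and gives the same skeletal phenotype, so one colony serves both aims.
2. Copy the whole design, including the breakpoints, cassette and lacZ junction. The working and failing alleles differ in several ways, and no single feature can be credited with the success.
3. If you are offered another line, ask for its exact breakpoints and staining record. An independently built near-complete replacement is at risk, although it may work. Abnormal vertebrae don't establish that it reports.
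4. Pilot any unvalidated line at about embryonic day 12.5. Stain heterozygotes with wild-type littermates, which show background, and embryos of a proven lacZ line, which show that the reagents work.
5. Detect endogenous Hotair RNA by in situ hybridization at the same stage, to give the stain an independent reference. Expect both signals in the tail bud and genital tubercle. If RNA is present and the controls work, missing or misplaced stain points to the allele, and you should change lines.
6. Photograph embryos before and after clearing, so that any stain lost in processing is noticed. Use embryos for all setup work, because the major adult organs don't stain even with the working allele.
7. Once stain and RNA agree, scan heterozygotes at that stage with fixed staining times and thresholds, so that volumes are comparable. Use the homozygotes for the skeletons.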